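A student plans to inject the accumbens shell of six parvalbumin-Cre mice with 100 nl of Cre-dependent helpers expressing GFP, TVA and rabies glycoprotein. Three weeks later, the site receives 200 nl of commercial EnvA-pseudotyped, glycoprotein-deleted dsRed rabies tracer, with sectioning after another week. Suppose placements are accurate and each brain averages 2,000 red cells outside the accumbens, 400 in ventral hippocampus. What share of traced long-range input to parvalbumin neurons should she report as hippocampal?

A red cell tells you that the tracer entered that neuron and expressed dsRed, so the question is whether it could have arrived without passing through a parvalbumin starter cell. Ventral hippocampus projects heavily to the shell, which makes direct entry into its axons worth considering. However, EnvA needs TVA, which mouse neurons lack. Direct entry would require incompletely pseudotyped particles or helper that had travelled retrogradely and expressed TVA. With a properly pseudotyped stock and only 100 nl of Cre-dependent helper, I would expect a handful of such cells. Even if 40 of the 400 hippocampal cells were false, with none elsewhere, the share would move only from 20% to about 18%.

The other route is slight Cre-independent helper expression. Very little TVA is enough to admit tracer, so some non-parvalbumin cells near the needle may turn red without visible GFP. Onward spread needs much more glycoprotein than such leak usually supplies, so this background stays mostly within the accumbens, which she has already excluded from her count.

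If there were no transfer from parvalbumin cells, you would therefore expect red cells around the injection and an almost empty brain elsewhere. Two thousand distant cells per brain is far beyond that. The same injections in Cre-negative littermates, and a group without glycoprotein, would document the background, but I would not expect them to change the result materially.

She should report about 20%, or 400 of 2,000, as the ventral hippocampal share of labelled long-range input neurons, calculating it for each mouse and giving the mean and spread across the six. She should also show that the GFP and dsRed double-positive starters lie in the shell. The figure describes the proportion of traced cells, which need not equal their share of synaptic strength.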